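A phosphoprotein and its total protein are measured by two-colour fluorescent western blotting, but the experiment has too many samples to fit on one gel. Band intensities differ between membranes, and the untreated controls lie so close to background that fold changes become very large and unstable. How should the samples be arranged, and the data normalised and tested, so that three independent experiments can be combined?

Keep each experiment on its own gel if possible. Otherwise, balance treatments across gels. Load duplicate lanes of one pooled, stimulated lysate on every gel, and use a dilution series to confirm that both channels are linear.

Subtract local background, divide phospho by total for each lane, then divide by that membrane's mean reference ratio. Report percentages of the reference, because dividing by near-background controls mostly amplifies noise.

Average technical replicates so that n is three, and plot every experiment. Use ANOVA with treatment as a factor and experiment as a block, followed by planned comparisons with Holm correction. Log-transform if scatter grows with signal and values are safely above zero. If controls are indistinguishable from background, report them as below quantification and compare the treated groups.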